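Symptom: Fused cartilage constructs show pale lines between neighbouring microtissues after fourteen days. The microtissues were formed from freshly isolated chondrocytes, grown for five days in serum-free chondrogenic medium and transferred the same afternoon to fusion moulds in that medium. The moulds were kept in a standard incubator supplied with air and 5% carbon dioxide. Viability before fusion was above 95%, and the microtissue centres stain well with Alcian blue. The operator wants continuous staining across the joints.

Likely cause: Oxygen is too high. A standard incubator provides close to 20%, which can produce pale joints.

Similar seams arise when cryopreserved microtissues are thawed directly into serum-free medium. Surface cells can then die, presumably because the surrounding protein concentration falls abruptly, and the remedy is to remove DMSO in high serum before lowering the serum gradually. These microtissues were never frozen and stayed in the same medium, so that explanation does not apply. Keep the transfer as it is.

Action: Prepare another batch of five-day microtissues and fuse them at 2% oxygen. Verify the chamber's oxygen reading and keep door openings brief. Leave a few constructs from the same donor and batch in the standard incubator for comparison, with identical medium and feeding.

Confirmation: After fourteen days, section both groups and stain them together with Alcian blue. Inspect the interfaces and measure the positive area fraction. Better continuity at 2% supports the diagnosis. If both groups remain pale, check the chondrogenic supplements and how closely the microtissues were packed.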